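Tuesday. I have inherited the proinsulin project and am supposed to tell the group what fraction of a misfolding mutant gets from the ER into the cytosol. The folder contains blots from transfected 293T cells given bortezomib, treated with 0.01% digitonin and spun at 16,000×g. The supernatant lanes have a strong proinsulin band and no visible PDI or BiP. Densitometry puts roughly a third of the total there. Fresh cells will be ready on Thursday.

What else could be in that supernatant? The missing chaperones tell me that the ER held together, but they mostly stay in the ER anyway. Proinsulin can leave in transport vesicles, and those are too small to come down at this speed. So a third is my ceiling for the free protein extracted. I cannot guess how far below it the answer lies, because anything from a sliver to the entire band could be cargo.

Above all, I need to book the ultracentrifuge. On Thursday I will put two million cells in 100 µl of isotonic buffer with the same digitonin dose for 10 minutes on ice. After 10 minutes at 16,000×g and 4°C, I will set aside the pellet and an aliquot. The remaining liquid gets 30 minutes at 100,000×g, also at 4°C, and I will keep both parts.

All four fractions go on the gel. I need to add ERGIC-53 to the antibody panel so that I can see where the vesicles went. I will trust the cleared sample if it has Hsp90 and lacks ERGIC-53, PDI and BiP.

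I also want direct evidence of exposure. Each supernatant gets trypsin, initially 0.3 mg/ml for an hour at 4°C, with a matching Triton X-100 tube to prove that the mutant is digestible. Whatever sediments and survives until I add detergent was inside a membrane. If digestion is ambiguous, I will try detergent-free antibody depletion beside an irrelevant IgG.

My reported number will be the cleared supernatant divided by itself plus the two pellets, all scaled to cell equivalents. That misses aggregates and protein clinging to membranes, so substantial pellet signal calls for protection and flotation assays. I must label it as accumulation under bortezomib, and check signal peptide cleavage to exclude preproinsulin that never got in.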